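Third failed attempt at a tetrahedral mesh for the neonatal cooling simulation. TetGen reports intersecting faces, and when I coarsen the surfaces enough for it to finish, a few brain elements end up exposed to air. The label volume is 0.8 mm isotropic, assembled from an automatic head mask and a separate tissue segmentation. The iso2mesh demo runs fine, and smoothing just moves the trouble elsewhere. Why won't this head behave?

Most likely your two masks disagree, so the brain touches or pierces the scalp. Coarsening worsens this because neonatal outer layers are only a few voxels thick.

1. Dilate the brain by one voxel and look for overlap with background, including internal holes. Any hits mean the labels need fixing.
2. Fill holes and rebuild outwards, making each filled compartment the union of itself and its inner neighbour dilated by one or two voxels. Check the added thickness, since it affects cooling.
3. Pad the volume with background and mesh using v2m with 'cgalmesh', which bypasses surface intersections. Start with uint8 labels and radbound at 1 to 2 voxels.

If the labels were clean, surface simplification is the likely culprit, so go straight to step 3. Before simulating, confirm that no exterior face belongs to brain.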